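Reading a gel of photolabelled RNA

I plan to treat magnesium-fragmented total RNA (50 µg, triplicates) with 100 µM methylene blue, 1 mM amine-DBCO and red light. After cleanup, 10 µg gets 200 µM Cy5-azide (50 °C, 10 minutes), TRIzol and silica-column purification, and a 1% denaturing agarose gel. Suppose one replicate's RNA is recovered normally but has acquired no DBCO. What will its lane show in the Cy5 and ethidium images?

Without DBCO, the azide has no partner on the RNA, and with no copper present it will not react appreciably with ordinary or photo-oxidised bases in ten minutes at 50 °C. The question is whether anything else could light up that lane.

Methylene blue is one candidate, because it binds RNA and fluoresces in the Cy5 range. However, its binding is noncovalent, and it would have to survive the first cleanup, TRIzol extraction and a silica column. Any remainder is cationic and should move away from the RNA once released in the denaturing gel, so it is unlikely to produce a convincing smear.

Unreacted Cy5-azide deserves a little more thought, since you add a large excess and short RNA runs near the dye front. Ordinary Cy5-azide is hydrophobic and largely leaves in the organic phase, while a sulfonated version relies more on the column washes for removal. Traces of the latter could give a faint, fast-running spot, but mimicking a labelled sample would take substantial carryover that also followed the RNA's size distribution. That is unlikely after both purifications.

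Ethidium staining does not depend on DBCO. The magnesium treatment has already broken up the ribosomal RNAs, so their usual bands should be absent from all three replicates, and a 1% gel will compress the short fragments towards the bottom.

Expect that lane to be essentially blank in the Cy5 image, with at most faint background or a trace of free dye, and to show a normal low-molecular-weight smear or broad band with ethidium. Its ethidium signal should resemble that of the other two replicates, which will also show Cy5 fluorescence over their smears. That pattern indicates failed labelling with successful RNA recovery.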